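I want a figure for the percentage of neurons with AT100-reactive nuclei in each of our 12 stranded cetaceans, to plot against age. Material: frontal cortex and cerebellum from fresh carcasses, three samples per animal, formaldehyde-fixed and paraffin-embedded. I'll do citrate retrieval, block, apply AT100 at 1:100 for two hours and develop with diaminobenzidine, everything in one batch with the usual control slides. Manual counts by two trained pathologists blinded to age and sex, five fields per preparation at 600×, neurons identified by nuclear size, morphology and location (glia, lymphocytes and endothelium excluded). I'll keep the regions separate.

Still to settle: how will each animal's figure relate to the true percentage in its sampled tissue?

Each figure should be a reasonable estimate of the percentage of neurons with AT100-reactive nuclei in that animal's sampled region. Positive and total neurons come from the same fields, so it is a direct proportion, with ordinary sampling scatter.

The thing that could undo this is that both calls, neuron or not and stained or not, are made by eye. To create a false age trend, the counters' threshold would have to shift with age. To make individual figures unreliable, they would have to disagree over a large share of nuclei. Neither is likely here. Both are trained, blinded to age and using the same stated criteria, and all slides come from one staining batch with controls to define background. Cortical neurons and Purkinje cells are distinctive at 600×, and granule cells are identified by their layer. One counter may be slightly stricter about faint nuclei, but with both scoring every animal, that small offset is shared across the series. The paired counts will also show how closely they agree.

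For each animal and region, I'll divide summed positive neurons by summed neurons counted, average the two pathologists' percentages and report the denominator. As a rough guide, 200 neurons at 50% positivity gives a standard error of 3.5 percentage points, somewhat more if positive cells cluster. Differences of a few points between animals will mean little, while differences of tens of points should be clear.

The straightforward reading holds. Each figure should lie near the true percentage in its sampled tissue, within counting error, and can be plotted against age as planned, with cortex and cerebellum separate.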